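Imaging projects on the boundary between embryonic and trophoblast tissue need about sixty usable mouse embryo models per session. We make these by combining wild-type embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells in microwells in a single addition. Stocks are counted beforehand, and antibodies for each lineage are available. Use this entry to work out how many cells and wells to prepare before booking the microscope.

XEN cells stick to ES cells more strongly than TS cells do, so the boundary you want depends on XEN being scarce during sorting. Adding extra XEN to secure a good coat can wrap ES alone and exclude TS.

1. Rank adhesion between unlike cells. Pair them for an hour and compare contact angles, taking larger angles to suggest stronger adhesion. Expect XEN–ES first, ES–TS second and XEN–TS last.
2. If XEN–ES exceeds ES–TS, limit XEN. This is the key decision. About five cells cannot cover the ES cluster, so TS attaches and XEN later spreads over both. About ten may cover it completely.
3. Start with five or six ES, twelve to sixteen TS and four or five XEN cells per microwell. Also test seven and ten XEN with the others fixed. The threshold is poorly defined and other labs' results are mixed, so check your own lines.
4. Stain all three lineages on days 1 and 3. A partial XEN cap on ES is normal on day 1, whereas full enclosure warns of excess. Waiting is unlikely to help, because cells lose mobility within about 24 hours.
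5. Score direct ES–TS contact and whether XEN surrounds both compartments. An unbroken layer alone proves little. Pick a dose that meets both criteria by day 3.
6. Divide sixty by the usable fraction at that dose to get the number of wells. Random loading gives mixed outcomes at any dose. If roughly one in seven is correct, prepare at least 420 wells.
7. Record split ES or TS compartments separately, because they reflect variable cadherin expression. Extra E-cadherin in ES and P-cadherin in TS can improve yield, but cadherin overexpression in XEN causes missorting.
8. Repeat the titration if ES number or cell size changes, since available surface probably sets the threshold. Retest also for staggered addition, induced endoderm or a different adhesion ranking.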